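After multiple old fractures, a patient's hip fracture probability from the Canadian FRAX calculator needs multiplying by about 1.7. The calculator records only whether any fracture has occurred, so these patients are averaged with many at lower risk. Any broad category can flatten an exceptional subgroup in this way.

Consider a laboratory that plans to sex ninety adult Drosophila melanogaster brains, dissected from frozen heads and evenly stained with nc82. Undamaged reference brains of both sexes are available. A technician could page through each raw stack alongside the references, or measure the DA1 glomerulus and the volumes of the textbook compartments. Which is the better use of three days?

Measurement sounds safer, but it accepts categories fixed in advance, and whatever is unusual within one is averaged down. Each compartment resembles the group of all fracture patients, and its dimorphic portion resembles those with multiple fractures. Taken together, the male-enlarged regions are about 40% bigger in males. If such tissue filled a tenth of a female compartment, the male compartment would be only 4% bigger. The decision would then rest on DA1, with avoidable errors.

No multiplier is needed here, because the protocerebral differences are directly visible and stronger than the glomerular ones. Choose the raw stacks. At matching depths, learn the male's expanded ring around the mushroom body peduncle, thicker arch above the central complex, and enlarged lateral junction and pars intercerebralis. Check blind on other known brains from heads frozen the same way, where accuracy should approach 100% if freezing has preserved their shape, and then read these regions first in every specimen.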